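An empty disk of lipid and protein, only nanometers across, can increase the number of mouse blood progenitor cells in a culture. Why is unknown. When such disks deliver a growth signal, comparing them with buffer attributes the carrier's contribution to the signal. More generally, a container cannot be assumed inactive just because our interest lies in its contents.

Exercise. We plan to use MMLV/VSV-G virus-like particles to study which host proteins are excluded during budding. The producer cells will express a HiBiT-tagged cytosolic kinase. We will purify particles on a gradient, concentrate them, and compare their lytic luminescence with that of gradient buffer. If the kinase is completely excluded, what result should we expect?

Solution. Sample and reference differ in the container as well as the possible contents, so any response to the container will be read as contents. Particles replace the disks here, and luminescence replaces growth.

Expect a reading above buffer despite complete exclusion. It is a particular property of MMLV/VSV-G particles that they yield lytic HiBiT signal without any tag, and untransfected medium does not expose it either. We would wrongly decide that some kinase enters.

Purify about three independent batches from cells expressing untagged kinase, using the same gradient. Measure p30 capsid and compare buffer-corrected readings at matched particle input. An excluded kinase should be indistinguishable from these controls. Count it as detected only if it exceeds their mean by three standard deviations.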